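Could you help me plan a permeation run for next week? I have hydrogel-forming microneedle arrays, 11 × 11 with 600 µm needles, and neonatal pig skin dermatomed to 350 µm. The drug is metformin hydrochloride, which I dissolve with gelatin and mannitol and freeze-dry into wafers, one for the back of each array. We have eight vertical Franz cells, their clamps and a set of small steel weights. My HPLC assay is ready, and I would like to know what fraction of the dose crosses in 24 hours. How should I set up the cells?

The conventional assembly, with a weight on top, suits this experiment.

Holding an array down becomes difficult when the reservoir is a liquid such as PEG 400. The liquid has to reach the backing, and a loose, permeable weight can let the needles escape before water from the skin swells them. That case calls for an open steel grid clamped over a spacer. Your reservoir is a freeze-dried solid, so a weight can bear directly on it and press both wafer and array into place.

1. Measure the drug's solubility in your receiver buffer and confirm that the whole dose would remain well below saturation. Metformin hydrochloride is very water-soluble, so phosphate-buffered saline should need no co-solvent.
2. Fill the receivers with degassed buffer, start the stirrers and warm the cells to give a skin surface temperature of about 32 °C.
3. Check insertion with a spare array on an offcut of the same skin.
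4. Fix the skin to each donor chamber, support it on dental wax and press the array in for 30 seconds. A flat syringe plunger helps you reach inside.
5. Lay the wafer on the backing and centre a weight on it, using the same mass in every cell.
6. Clamp the donor to the receiver, clear any bubbles beneath the skin, and seal the donor and sampling arm.
7. Prepare controls with a wafer and weight but no needles.
8. Sample from 15 minutes to 24 hours, replacing each withdrawal with warm buffer. The cumulative amount is the current concentration times the receiver volume, plus all drug removed in earlier samples. Divide it by the wafer's drug content to obtain the fraction delivered.
9. On dismantling, confirm that the needles are swollen and embedded, note whether the wafer has dissolved, and stain the skin with methylene blue to check for the full pattern of holes.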